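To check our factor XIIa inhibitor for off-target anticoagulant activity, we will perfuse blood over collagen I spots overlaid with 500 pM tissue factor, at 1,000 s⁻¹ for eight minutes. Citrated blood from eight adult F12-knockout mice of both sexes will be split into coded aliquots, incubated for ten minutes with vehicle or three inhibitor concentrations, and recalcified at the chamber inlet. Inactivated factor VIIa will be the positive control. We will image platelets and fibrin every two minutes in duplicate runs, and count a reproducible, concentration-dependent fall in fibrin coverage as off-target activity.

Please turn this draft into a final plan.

Knockout blood is a sound choice, because any effect of the inhibitor must then arise from something other than factor XIIa. Coding and within-mouse comparisons limit bias and variation between animals, and recalcifying at the inlet should prevent premature clotting. A concentration-dependent fall in fibrin would be persuasive.

A negative result would be less secure. Factor XIa is among the most plausible unintended targets of a factor XIIa inhibitor, yet this assay may barely depend on it. Without factor XII, factor XI is activated mainly by thrombin feedback, and a tissue factor surface can generate ample fibrin within eight minutes with little help from that loop. Inactivated factor VIIa would still work as a positive control, but it only demonstrates sensitivity to blocking initiation. Substantial inhibition of thrombin or factor Xa should be visible, particularly at the early imaging times before coverage saturates, whereas factor XIa inhibition could well pass unnoticed.

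Blood volume is the other risk. Five conditions in duplicate require ten runs from an animal yielding about 1 mL at best. The draft gives no chamber dimensions, so this may already be solved. At the stated shear, however, a channel 3 mm wide and 50 µm deep consumes about 600 µL per run, while one 250 µm wide at the same depth needs about 50 µL.

The final plan should retain the eight mice, coded conditions, imaging schedule and fibrin criterion, with two amendments. Specify a channel of about 250 by 50 µm, so that each animal can supply all ten runs with some allowance for dead volume. Also test the same three inhibitor concentrations in a clotting assay triggered by a low dose of factor XIa in factor XII-deficient plasma, with a known factor XIa inhibitor as its control. Report no detectable off-target anticoagulant activity only if both assays are negative and their controls respond.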